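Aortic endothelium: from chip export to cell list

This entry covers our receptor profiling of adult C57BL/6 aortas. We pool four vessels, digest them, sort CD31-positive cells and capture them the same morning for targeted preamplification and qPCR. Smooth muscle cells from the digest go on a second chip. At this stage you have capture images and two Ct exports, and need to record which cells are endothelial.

1. Accept imaged single cells expressing Gapdh and Hprt, using intron-spanning assays. This guards against failed captures and genomic DNA.

2. Compute 2^(24 − Ct), scoring nondetects as zero, so that levels can be compared.

3. **Plot Myh11 from both chips before rejecting anything by lineage.** Every endothelial cell may show a preamplified trace, so requiring a negative can discard the whole preparation. This pattern is sparsely documented, so verify it each time.

4. If traces are widespread, place the boundary halfway between the median Cts, within a clear gap. Keep Cdh5-positive cells that amplify later or never, and mark overlaps ambiguous. A boundary is still needed because sorting lets contaminants through.

5. Look for Gpr116 and Eltd1 with little or no Lgr6 and Mrgprf, because identity needs independent support. Strong signals from both pairs suggest a doublet.

6. Reject Ptprc-positive cells outright, as this marker normally lacks background.

7. Log losses per marker and condition, and shift the boundary one or two cycles to expose fragile results. Distrust receptors that follow Myh11.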